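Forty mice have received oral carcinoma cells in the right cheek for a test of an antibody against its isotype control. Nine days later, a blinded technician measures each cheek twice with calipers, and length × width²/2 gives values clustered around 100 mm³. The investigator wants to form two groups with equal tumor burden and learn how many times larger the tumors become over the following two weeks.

Obtain imaged baselines before assigning any mouse. The reason follows from what the calipers enclose.

A small cheek tumor lies inside muscle, so both measured diameters include normal tissue. The formula then substitutes width for the unmeasured thickness. As a rough model, write the reading as C = a + bV + e, where V is tumor volume, a is the offset from normal tissue, b is the fraction of growth registered, and e is random error.

As V approaches zero, C approaches a, which can be around 100 mm³. Duplicates shrink e and blinding limits expectation, but neither removes a. These mice may therefore have almost no tumor, and matching their readings need not match their burdens.

Ignoring e, apparent fold-change is (a + bV₁)/(a + bV₀). When V₀ is small, the offset dominates the denominator and severely compresses growth.

We therefore need to subtract each animal's normal tissue. Tumor resembles muscle on CT, but for a one-sided tumor, the opposite cheek supplies the reference.

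1. Acquire cone-beam CT without contrast at 0.2 mm voxels.
2. Threshold bone and teeth, straighten the head, and register it to its mirror image.
3. Subtract the healthy side, filter the excess-thickness map, and sum the volume, correcting for voxel sizes altered by warping.
4. Inspect overlays, rescan repositioned mice, and measure tumor-free cheeks blind to establish error and detection floor.
5. Enroll above that floor, which may mean waiting, and randomize within blocks of imaged volume.
6. Calculate V₁/V₀ from scans alone, with V₀ well above rescan error.

Without imaging, randomize on a fixed day, compare later absolute volumes, and drop fold-change. That fallback is reasoned but untested. Evidence for the offset's size is narrow, and CT's absolute accuracy is unverified, so do not simply subtract 100. Plot caliper-minus-CT differences against size to see how your own measurements behave.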